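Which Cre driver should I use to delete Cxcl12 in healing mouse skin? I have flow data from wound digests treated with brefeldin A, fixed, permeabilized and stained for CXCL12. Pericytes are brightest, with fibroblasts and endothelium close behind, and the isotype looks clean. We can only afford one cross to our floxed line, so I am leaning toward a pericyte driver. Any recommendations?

**Best answer:** Hold off on breeding, because you could delete the gene in cells that mostly collect CXCL12 made elsewhere. Your stain includes surface-bound chemokine, which brefeldin A does not remove and an isotype does not reveal.

Repeat with matched aliquots, one stained cold before fixation and permeabilization, and one afterward. For each population, subtract the first background-corrected median from the second to approximate internal protein. Check Cxcl12 mRNA in sorted cells too, since internal protein can be endocytosed. Choose your driver for the population that both measurements support.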